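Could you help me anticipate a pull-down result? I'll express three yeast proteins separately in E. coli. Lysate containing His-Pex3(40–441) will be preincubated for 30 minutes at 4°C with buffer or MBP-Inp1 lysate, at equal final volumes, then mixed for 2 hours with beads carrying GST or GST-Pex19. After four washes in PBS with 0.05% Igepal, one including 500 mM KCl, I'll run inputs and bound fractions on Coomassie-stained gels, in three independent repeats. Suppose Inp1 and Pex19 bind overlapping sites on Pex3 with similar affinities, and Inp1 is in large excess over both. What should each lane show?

A GST pull-down works best with soluble proteins that fold in bacteria and bind without eukaryotic modifications. Pex3 is a membrane protein, but your construct removes its anchor and retains the soluble Pex19-binding domain. Pex19 won't be farnesylated in E. coli, but it docks on Pex3 through its N-terminal region, which doesn't need that modification. The interaction is tight and substantially hydrophobic, so it should survive your washes.

Could MBP or the extra lysate mimic competition, given that your comparator is buffer? Either would have to sequester or destroy most of the Pex3. MBP has no expected affinity for Pex3, and its bulk would matter only once Inp1 had bound, when the overlapping site is already blocked. Pex3 is also in crude lysate in both conditions, so more bacterial protein at 4°C is unlikely to change much. An MBP-only lysate would confirm this, although the experiment itself cannot distinguish overlapping sites from other forms of mutual exclusion.

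With similar affinities and a large excess, Inp1 should occupy most of the Pex3. Preincubation and equilibrium both favour that outcome, so two hours with the beads won't reverse it.

Your inputs should show equal His-Pex3, at roughly 48 kDa among the bacterial bands, plus strong MBP-Inp1 at roughly 90 kDa where added. Both GST bound lanes should show GST at about 26 kDa and essentially no Pex3 or Inp1. The GST-Pex19 lane with buffer should show the bait at roughly 65 to 75 kDa and a clear Pex3 band. With Inp1, the bait should be unchanged, but Pex3 should be much weaker or undetectable by Coomassie. MBP-Inp1 should not appear above background in that lane, because Pex3 cannot bridge the two proteins, and the Inp1–Pex3 complex leaves in the unbound fraction.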